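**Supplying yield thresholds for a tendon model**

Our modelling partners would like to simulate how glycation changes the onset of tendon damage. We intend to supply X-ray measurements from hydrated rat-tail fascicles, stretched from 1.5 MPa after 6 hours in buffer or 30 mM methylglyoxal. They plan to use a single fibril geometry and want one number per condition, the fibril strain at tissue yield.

1. **Check first-frame periods in both conditions before exporting strains.** At equal pre-stress and hydration, this treatment takes about 1 nm off the starting period, D₀. Applying treated strain to the control geometry would overstate the treated yield period by about that much.

2. **Weigh the gap against control extension.** Controls gain only 2–3 nm before yield. Strain alone will do only if the gap is small by comparison or within measurement precision.

3. **Otherwise, start from absolute D at the tissue's 0.2% offset yield point.** Calculate Δextension = ΔD_yield − ΔD₀, with Δ as treated minus control, to show how much of the difference lies at each end.

4. **Attach stresses.** Near 68 nm, treated fascicles carry around double the control stress after relaxation, so period cannot stand in for load.

5. **Describe D₀ as the period at 1.5 MPa.** Whether the shortened value represents a new rest length is unsettled.

6. **Send D₀, yield period, strain and stress together.** Ask the modellers to give each condition its own measured starting period.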